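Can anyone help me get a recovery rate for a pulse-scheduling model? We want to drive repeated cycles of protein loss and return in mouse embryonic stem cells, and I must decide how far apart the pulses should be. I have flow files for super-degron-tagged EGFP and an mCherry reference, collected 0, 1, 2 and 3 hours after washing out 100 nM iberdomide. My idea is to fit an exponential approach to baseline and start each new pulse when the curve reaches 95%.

Your series uses 100 nM and stops at 3 h, just before that dose shows its problem. After 0.1–1 μM, the early rise is followed by a decline by 6 h. A steadily rising fit would therefore schedule pulses around a recovery that does not last. A second wash does not fix this. Drug retention is a possible but unconfirmed cause, and more intensive washing is untested.

Collect the model's input at a lower dose. Around 10 nM degrades the reporter almost as fast, even with wild-type cereblon, and lets it return to roughly 70% within 3 h and stay about there through 24 h.

1. Expose parallel cultures to 1, 3, 10 and 30 nM for 6 h. The point where relapse begins between 10 and 100 nM is unknown, so follow every dose through washout.
2. Rinse and add drug-free medium. Include vehicle cultures washed the same way and cultures that remain in drug.
3. Sample before treatment and at 0, 3, 6 and 24 h after washout. Since you need a rate, add 0.5, 1 and 2 h.
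4. In mCherry-positive cells, calculate (EGFP − background)/mCherry from geometric means, then divide by the matching vehicle value.
5. Select the lowest dose that depletes enough and holds near or above its 3 h value at both later times. If it relapses, reduce the dose first.
6. Fit only that series. One empirical option is y(t) = P − (P − y₀)exp(−kt), where y₀ is the level at washout and the plateau P is free. Check the residuals. Do not fix k from ordinary EGFP's day-long half-life, which underestimates early recovery severalfold.
7. Base the interval on the measured plateau, since 95% of baseline may not be reached. If the curve fits, 3/k covers about 95% of the climb towards P.

These expectations concern a single pulse, so verify depletion and recovery over a second cycle before trusting a longer schedule.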